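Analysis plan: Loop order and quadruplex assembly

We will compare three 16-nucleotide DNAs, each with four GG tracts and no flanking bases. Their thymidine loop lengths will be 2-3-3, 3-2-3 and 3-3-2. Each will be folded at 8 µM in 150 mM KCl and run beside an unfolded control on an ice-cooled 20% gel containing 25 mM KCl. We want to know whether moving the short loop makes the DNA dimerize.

The 3-2-3 arrangement runs slightly behind unfolded DNA, among multimers, despite being mostly monomeric when dilute. We will therefore score no dimers from that position alone. Slow samples will be transferred into D2O, where monomers lose all imino NMR signals immediately and multimers retain several overnight. Because NMR concentrations favor multimers, we will also dilute DNA and potassium tenfold, separately, in ordinary water and assign peaks that gain relative intensity to monomers. We will classify a DNA as mostly monomeric at 8 µM if it shows monomer signals and melts without hysteresis at that concentration.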